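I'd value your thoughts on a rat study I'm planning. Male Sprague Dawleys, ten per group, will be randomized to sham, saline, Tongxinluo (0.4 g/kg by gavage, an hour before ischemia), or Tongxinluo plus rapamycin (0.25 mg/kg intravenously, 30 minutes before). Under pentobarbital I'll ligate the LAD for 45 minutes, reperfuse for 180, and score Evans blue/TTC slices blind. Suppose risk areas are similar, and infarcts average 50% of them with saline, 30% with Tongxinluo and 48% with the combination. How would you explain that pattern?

The most likely explanation is that Tongxinluo limits infarction through a pathway that needs mTOR signalling, and rapamycin blocks it. Infarcts fall from 50% to 30% of the risk area, a 40% relative reduction, and rapamycin removes 18 of those 20 points. Similar risk areas and blind scoring make that comparison fair.

With no rapamycin-only group, I do ask myself whether it could be adding separate damage while Tongxinluo carries on working. To do that, it would have to enlarge infarcts by roughly 18 points on its own, or by 60% if the effects multiply. That would be a lot for one low dose. Acute rapamycin in this range is generally neutral or even protective in rodent ischemia/reperfusion, so independent injury of that size is unlikely. Landing almost exactly at the saline value is also just what blockade predicts.

A rapamycin-only arm would let you test the interaction formally, but I'd expect the same interpretation: the protection is rapamycin-sensitive, most probably through mTORC1 and its downstream kinase p70S6K.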